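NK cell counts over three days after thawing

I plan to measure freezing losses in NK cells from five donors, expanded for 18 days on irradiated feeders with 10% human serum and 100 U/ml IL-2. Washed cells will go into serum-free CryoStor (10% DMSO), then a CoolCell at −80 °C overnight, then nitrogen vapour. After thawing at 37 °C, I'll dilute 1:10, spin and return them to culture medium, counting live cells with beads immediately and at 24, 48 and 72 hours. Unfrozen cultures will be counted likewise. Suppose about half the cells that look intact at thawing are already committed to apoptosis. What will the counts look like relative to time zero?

Following the cells from the vial, I first lose those that lyse on thawing or stay behind in the spin. They never enter the time-zero count, so measuring that loss requires the number originally frozen. Cells committed to apoptosis but still intact do count as live, then mostly die over the next day. Bead counting will register their loss even if they disintegrate.

I wonder whether serum-free freezing could exaggerate the damage, but CryoStor is formulated to protect without serum, and 10% DMSO with controlled cooling is standard. Any difference is probably modest, and is already included in the supposed half.

Could survivors divide quickly enough to conceal the deaths? They would have to double within a day, which is unlikely for freshly thawed NK cells 18 days into expansion.

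I therefore expect live counts to fall to roughly half of time zero by 24 hours, perhaps bottoming out nearer 48 hours. With IL-2 in the medium as before, they should then level off or recover slowly, probably remaining below the starting count at 72 hours, while unfrozen cultures hold steady or grow. The immediate count will overstate the surviving yield about twofold.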